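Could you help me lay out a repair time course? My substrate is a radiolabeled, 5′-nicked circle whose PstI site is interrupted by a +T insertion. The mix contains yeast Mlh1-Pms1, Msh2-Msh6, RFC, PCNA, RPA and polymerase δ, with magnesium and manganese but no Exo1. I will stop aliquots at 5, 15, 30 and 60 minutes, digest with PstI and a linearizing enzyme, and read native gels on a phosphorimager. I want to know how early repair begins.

Run a parallel time course without polymerase, keeping Msh2-Msh6 and everything else unchanged. Mlh1-Pms1 incisions accumulate near the insertion, and PstI nicks the insertion-free strand, so unrepaired circles can yield bands that mimic early repair.

At every time point, express fragment counts as a percentage of fragment plus full-length counts. Plot both series, and take their difference as approximate synthesis-dependent repair.

A series lacking Msh2-Msh6 is unsuitable for subtraction, since it loses those incisions and can overstate background by freeing polymerase δ to displace strands. To establish mispair dependence, substitute Msh2-Msh6(F337A), which binds mispairs poorly but still suppresses displacement.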